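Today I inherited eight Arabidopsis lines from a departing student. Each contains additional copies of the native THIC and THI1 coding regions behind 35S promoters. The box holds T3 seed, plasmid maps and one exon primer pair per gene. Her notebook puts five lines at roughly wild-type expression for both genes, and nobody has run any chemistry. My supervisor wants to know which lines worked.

What do those primers see? Their sites lie in both the inserted and resident genes, so I only have sums. Resident THIC is repressed through its riboswitch, and THI1 can apparently fall too without one. Those five lines might therefore have more than ten times the normal free thiamin. For now I will record them as possibly active and thiamin-rich.

From the maps I will design primers for transcribed sequence unique to each construct and confirm that wild type is blank. I will scale those signals to a weak confirmed overexpressor and totals to wild type, so I cannot subtract one from the other. Native repression is only an inference, which I can test using native-only untranslated regions.

RNA and metabolites must come from the same plates at a fixed hour. I need LC–MS/MS values for thiamin, its monophosphate and its pyrophosphate, whose molar sum should match thiamin in a phosphatase-treated half of the extract. I will report free thiamin apart from that total, because it starts as only a few percent of it.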